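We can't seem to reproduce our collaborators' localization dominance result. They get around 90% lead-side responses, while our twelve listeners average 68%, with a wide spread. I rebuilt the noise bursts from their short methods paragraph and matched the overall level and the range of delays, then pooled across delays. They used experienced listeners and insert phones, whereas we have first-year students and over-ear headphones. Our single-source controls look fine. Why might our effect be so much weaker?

My best bet is that your rebuilt stimulus differs from theirs, with listener experience adding to the spread. Ask for their sound files or code, and meanwhile plot each listener's results by delay.

1. The bursts may differ in ways a short methods paragraph omits. Check duration, ramps, lag level, frozen versus fresh noise, and whether the lag is an exact copy, which lets the overlap itself favor the lead. Especially check whether each burst was gated separately, since gating the mixture removes the lead's head start. Brief, abrupt bursts generally give strong dominance.
2. Pooling may hide a good effect. Dominance is usually strongest around 1 to 4 ms, so the same range with more long delays gives a lower mean. Compare at matching delays. If you use opposite interaural time differences, look separately at any delay equal to their magnitude. There, overlapping copies interfere to make the lag-side ear louder across the spectrum, which can reverse responses.
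3. Novices may report the lag when they hear two sounds, despite good single-source scores. Copy your collaborators' exact instructions and practice routine, avoiding feedback on pairs unless they gave it.

Headphones are the least likely cause, given your controls, although inserts often have a narrower bandwidth.

The quickest test is to interleave their files and yours at 2 ms in four listeners, including your best and worst, with 100 trials per version. If only theirs gives 90%, it's the stimulus. If both are weak, run one of their experienced listeners on your rig, and borrow their inserts if that person also scores low.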